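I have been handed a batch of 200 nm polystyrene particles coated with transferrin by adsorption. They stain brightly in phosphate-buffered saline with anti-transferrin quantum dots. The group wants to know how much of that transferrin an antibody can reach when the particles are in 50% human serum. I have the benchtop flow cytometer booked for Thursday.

I must label in transferrin-depleted 50% serum itself, alongside buffer. Even with depletion, I expect just 5–20% of the buffer signal, probably because loosely associated proteins screen the coating.

Single particles will vanish in noise, so I'll hold them near 10¹¹/mL, putting many in each event. I'll titrate the probe, read without washing and compare background-subtracted plateaus.

To exclude transferrin loss, I'll wash serum-exposed particles and label them in buffer. To exclude optical interference, I'll read prelabelled, washed particles in serum. If both match buffer and depletion is confirmed, serum is hindering binding.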